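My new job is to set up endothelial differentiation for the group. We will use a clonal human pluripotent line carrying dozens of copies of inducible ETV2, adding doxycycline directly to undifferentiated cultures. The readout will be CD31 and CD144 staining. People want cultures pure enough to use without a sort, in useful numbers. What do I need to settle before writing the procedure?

The big choice is the base medium. My instinct is to keep the cells well fed and trust ETV2 to do the rest, but in this sort of line that costs purity. Plain DMEM/F12 gives around nine-tenths endothelial cells or better, mTeSR somewhat less, and LaSR nearer a third. Just adding insulin to DMEM/F12 lowers purity, although I can't say how much of the difference between media that explains. The picture varies from lab to lab, so I'll begin with a pilot.

First, I'll seed on Matrigel at a single density within 100,000–300,000 cells/cm², chosen to be almost confluent the following day.

Second, I'll induce for three days with 1 µg/mL doxycycline in each of three media: plain DMEM/F12, DMEM/F12 plus insulin, and our usual one. Numbers will fall in the plain wells, and I must resist supplementing them.

Third, on day 3, I'll count and stain. Purity is the CD31+CD144+ fraction. Yield is that fraction multiplied by the cells harvested, divided by the cells seeded. I need both, because plain medium could be converting more cells or merely starving out the rest.

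Fourth, also on day 3, I'll replate on collagen IV in hECSR, which is human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. It gives more cells and better purity than EGM2 by day 5. Growth slows after about three doublings, so I'll budget for roughly 20 endothelial cells per starting stem cell by day 15.

If total numbers become our priority, rich medium followed by sorting is still sensible and might supply more. For now, purity comes first. I'll omit insulin if it hurts in the pilot, and write plain DMEM/F12 into the procedure if it raises purity at a workable yield. If it doesn't, our usual medium stays.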